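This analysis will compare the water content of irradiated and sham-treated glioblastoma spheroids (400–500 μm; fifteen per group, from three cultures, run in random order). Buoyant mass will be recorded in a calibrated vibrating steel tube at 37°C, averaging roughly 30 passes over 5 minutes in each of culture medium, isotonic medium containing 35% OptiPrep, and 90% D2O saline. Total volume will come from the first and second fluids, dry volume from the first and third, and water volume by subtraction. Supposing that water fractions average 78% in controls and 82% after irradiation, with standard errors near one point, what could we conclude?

The first thing I would check is whether heavy water exchanges quickly enough, since any unexchanged water counts as dry volume. With a 250 μm radius and tissue water diffusivity of roughly 0.5–1 × 10⁻⁹ m²/s, the slowest exchange time constant is about 6–13 seconds, against 300 seconds of weighing. The spheroid holds only about 50 nL of water, so it cannot deplete the bath. Even if recording began instantly, the bias would be roughly one or two points, mostly shared by both groups, and the fluid change will reduce it further. Explaining four points would require exchange several times slower in controls, which is unlikely.

OptiPrep could also enter intercellular gaps or dead cells, more so after irradiation. However, that would reduce the apparent total volume and water fraction, so it would tend to hide your increase.

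You could conclude that the irradiated spheroids have a higher water fraction, by about four percentage points. The standard error of the difference is about 1.4, giving a rough 95% interval of one to seven points. Dry material falls from 22% to 18% of the measured volume, and your absolute volumes will help show whether that reflects water gained or dry material lost.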